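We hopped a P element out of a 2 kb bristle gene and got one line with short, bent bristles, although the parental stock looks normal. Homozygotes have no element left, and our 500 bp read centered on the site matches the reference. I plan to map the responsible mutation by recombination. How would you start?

Your read reaches only about 250 bases each way, whereas an apparently clean excision can carry a tiny indel 1–2 kb away. Before mapping, sequence overlapping amplicons from homozygotes across the entire gene, its promoter and at least 2 kb on both sides. Include normal-sized products, since gels hide such changes. Compare them with the parental chromosome and background strain, and reamplify to confirm differences. Nobody knows how common these lesions are, so also cross to a spanning deficiency. Bent bristles in those heterozygotes implicate this region, while normal bristles support mapping elsewhere.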